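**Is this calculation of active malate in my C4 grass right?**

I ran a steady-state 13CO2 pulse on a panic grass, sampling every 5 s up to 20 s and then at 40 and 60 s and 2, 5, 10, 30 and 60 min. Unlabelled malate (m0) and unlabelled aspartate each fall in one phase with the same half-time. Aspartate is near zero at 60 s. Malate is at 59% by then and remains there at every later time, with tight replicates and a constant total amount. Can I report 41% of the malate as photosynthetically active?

**Best answer**

Yes, your time course supports that reading.

A late plateau misleads when malate unrelated to photosynthesis takes up label over minutes. Malate m0 then goes on falling after aspartate has finished, and its eventual level lumps the fast and slow pools together. In that situation the plateau supplies only an upper limit. You would estimate the fast pool by regressing malate m0 (%) on aspartate m0 (%) for individual samples from the first 20 s, then subtracting the intercept from 100.

The deciding fact in your post is that malate finishes labelling together with aspartate, within a minute, and does not move for the remaining 59 minutes. A sizeable pool labelling over minutes would have pulled m0 down during that interval. Agreement between the 30 and 60 min samples alone could not have shown this, but you sampled the whole stretch.

Go ahead in the ordinary way:

1. Average malate m0 across the plateau samples and call it P.
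2. Calculate the active percentage as 100 − P, which is 41%, and give a confidence interval based on independent leaves.
3. Multiply total malate by 0.41 to obtain the active amount.
4. For labelling curves of that pool alone, deduct 0.59 times total malate from each m0 amount. Keep the m1–m4 amounts as measured and express everything as percentages of the new total.
5. Show the complete time course so readers can see why you used the plateau.

Don't carry 41% over to another species or light level, because active fractions vary severalfold. Labs also get differing results on how far malate lags behind aspartate, and pool sizes inferred from labelling have not been verified by other means. Whenever conditions change, look again for a slow decline and compare the plateau with the early regression on those leaves.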